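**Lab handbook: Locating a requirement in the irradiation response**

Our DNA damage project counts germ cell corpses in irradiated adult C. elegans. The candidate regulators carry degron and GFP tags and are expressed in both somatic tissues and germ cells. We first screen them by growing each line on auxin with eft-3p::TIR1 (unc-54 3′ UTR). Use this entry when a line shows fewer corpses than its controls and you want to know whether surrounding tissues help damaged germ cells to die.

1. Record the hit as "site unresolved." Our screening driver was built for the soma but can strongly deplete germline protein, which might itself reduce apoptosis. Corpse counts from controls lacking auxin or TIR1 cannot distinguish these explanations.

2. Image the target in germ cells at the assay's auxin dose, duration and stage. This is the most important step. Evidence for germline depletion comes from one protein under prolonged exposure, and other labs have mixed results, so check every candidate.

3. Choose the gonad's middle plane using an independent germline marker, because the target signal may vanish. Average about three distal regions, and inspect the pachytene region too, since that is where the cells die.

4. Calculate the fraction remaining as (test − background)/(reference − background). Use tagged worms without TIR1 as the reference. Take background from untagged worms carrying the driver and marker, so that autofluorescence is not mistaken for surviving protein.

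5. Repeat the measurement without auxin for every driver. Both eft-3p::TIR1 and sun-1p::TIR1 can partly degrade targets on their own, so untreated siblings may already be depleted.

6. Count corpses and measure the target after germline-only depletion with sun-1p::TIR1. Fewer corpses indicate a germline role. Normal counts show that germline loss alone is insufficient, provided depletion is at least as deep as with eft-3p.

7. Do the same with intestinal ges-1p::TIR1 and sheath lim-7p::TIR1. Verify that each spares your protein in germ cells. Name the tissue cautiously, because these drivers may affect other somatic cells.

8. Compare germline-restricted with whole-animal RNAi, which provides a check that does not depend on TIR1.

9. Report non-autonomous action only when somatic depletion lowers corpse counts while germline protein is measurably preserved. An eft-3p result qualifies if you have demonstrated that sparing.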